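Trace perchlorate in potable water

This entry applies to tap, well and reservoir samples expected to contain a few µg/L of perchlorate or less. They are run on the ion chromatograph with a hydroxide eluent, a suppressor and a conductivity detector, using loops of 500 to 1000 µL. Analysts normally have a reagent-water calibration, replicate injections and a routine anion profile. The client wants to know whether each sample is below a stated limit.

1. Review chloride, sulfate, nitrate and carbonate. Even ordinary levels create a tail that can lower perchlorate readings near 1 µg/L by 30–50% without affecting precision or clean check standards.

2. Spike similar perchlorate-free water at the limit and at a higher level. The low spike matters most, since proportional losses increase as concentration falls. Results differ among laboratories, so this local check is required.

3. At several volumes, calculate recovery as spiked-water response divided by equal-standard response. Choose a sufficiently sensitive volume giving 85–115%, because bigger loops worsen the loss.

4. If recovery fails, dilute where sensitivity permits. Otherwise, remove the interfering anions with barium/silver/hydrogen-form cartridges. Rinse with 15 mL of water, load at up to 2 mL/min and discard the first 6 mL. Add calcium chloride if calcium is low or unknown, as the barium resin needs it.

5. Treat blanks and low spikes identically to reveal contamination and losses. Require resolution of at least 1.3, and validate any reporting limit below 1.5 µg/L separately.

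6. Confirm borderline results by mass spectrometry or matrix-matched calibration, since an apparent narrow pass may be an exceedance.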